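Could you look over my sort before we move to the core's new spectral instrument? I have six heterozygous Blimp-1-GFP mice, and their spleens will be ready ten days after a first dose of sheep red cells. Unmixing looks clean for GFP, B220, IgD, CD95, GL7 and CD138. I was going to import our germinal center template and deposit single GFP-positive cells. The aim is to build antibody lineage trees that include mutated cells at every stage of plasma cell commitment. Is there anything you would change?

Yes, remove the template's GL7 requirement. GL7 apparently fades as Blimp-1 rises, whatever instrument measures it, so your trees would lack the later stages.

Display unmixed GFP against GL7 for all B220-positive, IgD-low, CD95-positive events. Define GFP positivity using wild-type germinal center cells unmixed the same way, then split the positives into dim and bright, guided by CD138, which sits mainly on bright cells.

Where GL7 is present, take both intensities. Where it is low or absent, take only bright cells. Those are mutated, whereas their dim neighbors are mostly germline and probably extrafollicular. Leave out the B220-intermediate, CD138-positive plasma cells too, as few are mutated by day ten. Do not veto CD138 itself, because late germinal center cells carry it. Save index data to tidy that border.

Support for rejecting the GL7-negative dim cells is thin, so give some wells to each rejected population. Compare their mutation loads with follicular B cells for background and GFP-negative germinal center cells for a mutated reference before committing all six spleens.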